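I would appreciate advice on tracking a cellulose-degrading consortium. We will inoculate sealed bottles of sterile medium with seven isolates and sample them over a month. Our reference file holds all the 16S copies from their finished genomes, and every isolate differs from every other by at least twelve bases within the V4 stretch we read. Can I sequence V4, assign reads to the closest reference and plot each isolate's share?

Two references can be told apart only if they differ in the bases that are read. This becomes a problem when an open community is matched against a large unclustered database. There, many entries share a signature, and even six regions covering most of the gene single out only about 40% of them.

Your bottles contain seven known isolates, your reference contains just their sequences, and each isolate is at least twelve bases from the others in the stretch you sequence. A read therefore points to one isolate. There are no tied groups of isolates for further regions to break up, so your approach is right.

Amplify V4 from each time point and sequence it as you normally would. Filter and merge the reads, then assign each to its closest sequence in your file. Add together the counts for copies belonging to the same isolate, and divide by the assigned total for that sample. Plot those seven read shares against time, with each line labelled by its isolate's name.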